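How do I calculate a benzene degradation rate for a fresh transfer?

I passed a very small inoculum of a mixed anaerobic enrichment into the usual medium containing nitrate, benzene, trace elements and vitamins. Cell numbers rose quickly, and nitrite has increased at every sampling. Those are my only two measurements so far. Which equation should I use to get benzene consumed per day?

Neither measurement can give you that rate, and it may well be zero so far. In a heavily diluted community, bystanders can multiply and produce several tenths of a millimolar nitrite before the degraders become active. Vitamins are their suspected food, although that is inferred from timing. Applying the textbook ratio of 15 nitrite per benzene would credit their activity to benzene.

Describe your present result as nitrate reduction with probably little or no benzene consumption. To get a rate, follow benzene by gas chromatography in plenty of replicates, because their lags can differ widely. Include uninoculated bottles for physical losses, benzene-free bottles for other donors, and vitamin-free bottles to test the additives.

Also measure nitrate, and plot nitrite formed against nitrate consumed. Expect roughly one-for-one accumulation initially, then a shallower slope around the onset of degradation. Verify that onset with your benzene readings, and calculate each bottle's rate from its measured decline. Avoid converting the later nitrite too, since even after background subtraction the theoretical ratio can underestimate consumption severalfold.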